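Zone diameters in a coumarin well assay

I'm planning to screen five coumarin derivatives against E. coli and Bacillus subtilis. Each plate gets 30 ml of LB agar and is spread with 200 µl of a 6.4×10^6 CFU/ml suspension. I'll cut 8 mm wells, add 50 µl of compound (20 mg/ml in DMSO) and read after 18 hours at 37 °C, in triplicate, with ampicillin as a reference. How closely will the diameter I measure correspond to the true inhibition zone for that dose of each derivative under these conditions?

A compound diffuses out of the well while the lawn grows, and the zone edge forms where its concentration is just sufficient to stop growth. DMSO diffuses too, so could it create or enlarge the zone? It needs sustained concentrations of roughly 5 to 10% or more to hold these bacteria back. Your 50 µl is small and mobile enough to fall to a few percent near the well within hours, and would be under 0.2% if spread through the 30 ml of agar. It should therefore leave no zone, or at most a thin rim, and would not set the edge of a zone several millimetres out. A DMSO-only well is an easy way to document this.

Your measured diameter should correspond closely to the true zone for that 1 mg dose, to roughly 1 mm given ordinary reading and plate variation. Measure two perpendicular diameters, average the triplicates, and state that the values include the 8 mm well, recording growth up to its edge as no inhibition.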